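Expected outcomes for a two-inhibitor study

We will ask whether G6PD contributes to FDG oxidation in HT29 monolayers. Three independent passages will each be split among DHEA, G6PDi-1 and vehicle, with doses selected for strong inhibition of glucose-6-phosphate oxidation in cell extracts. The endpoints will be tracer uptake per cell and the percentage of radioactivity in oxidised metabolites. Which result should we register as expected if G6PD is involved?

A quick verdict based on whether both drugs lower the percentage could wrongly exclude G6PD. In living HT29 cells, 100 µM DHEA and 50 µM G6PDi-1 each raise both endpoints, even though G6PD helps generate the metabolites. Inhibition in extracts therefore cannot set our prediction.

We will anticipate an increase but use two-sided comparisons, since laboratories disagree on the response. To check it in our hands, cells in 1 g/L glucose will receive drug or vehicle for 1 h, followed by 1 h with FDG. An increase will rule out the percentage as a gauge of inhibition, without implying that the drugs are inactive. A null result will require evidence of active drug and a peak well above background.

We will also add inhibitor-free arms with 12.5 nM G6PD, H6PD or non-targeting siRNA pools, verified by immunoblot and labelled at 72 h. Our registered prediction is that the percentage will drop by roughly two thirds with G6PD silencing and move little with H6PD silencing. These arms will decide whether G6PD contributes.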